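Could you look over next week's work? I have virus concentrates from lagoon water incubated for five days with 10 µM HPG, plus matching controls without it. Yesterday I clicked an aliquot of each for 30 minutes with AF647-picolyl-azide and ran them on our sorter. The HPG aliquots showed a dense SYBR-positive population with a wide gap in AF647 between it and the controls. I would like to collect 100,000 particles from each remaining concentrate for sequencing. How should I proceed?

Stay with 30 minutes. A six-hour, oxygen-free reaction with dilute dye is useful when virions are too dim to distinguish from noise. Yours already separate clearly, in these very concentrates and on the sorter you will use.

Repeat yesterday's labeling on the remaining samples and controls, wash, and add SYBR Gold. Keep them at 4 °C and sort within 12 hours, gating against the no-HPG material. Confirm both stains on some collected particles by microscopy, then lyse the rest, amplify their DNA and sequence it.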